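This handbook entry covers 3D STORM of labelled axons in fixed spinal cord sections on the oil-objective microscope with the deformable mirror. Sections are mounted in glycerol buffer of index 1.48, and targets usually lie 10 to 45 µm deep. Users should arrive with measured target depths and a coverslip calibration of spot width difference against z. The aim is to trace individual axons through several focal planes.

1. Simulate spots at each depth, including the index mismatch and removing only mirror-corrected modes. Leftover higher-order spherical aberration rounds the spots, so fixed astigmatism compresses z.
2. Increase the simulated astigmatism until the fitted width-difference curve matches the coverslip calibration. This restores sensitivity, which recalibration alone cannot do.
3. Correct aberrations at each site, then apply that depth's amplitude, so that all planes share one curve.
4. Confirm that stage steps, scaled for focal shift, give matching z shifts, because lateral sharpness does not validate z.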